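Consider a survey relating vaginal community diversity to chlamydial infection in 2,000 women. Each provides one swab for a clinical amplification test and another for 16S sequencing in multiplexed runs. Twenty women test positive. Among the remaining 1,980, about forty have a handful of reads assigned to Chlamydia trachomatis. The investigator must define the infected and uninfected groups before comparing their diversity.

Relabeling those forty women would swamp the infected group with uninfected participants. Such reads can mostly represent missed infections when prevalence is high, but here it is 1%. A highly specific test with 95% sensitivity that finds twenty infections misses about 20 × 0.05/0.95, or one. Missed infection therefore cannot explain forty discordant libraries, and contamination or cross-talk is the leading explanation. The investigator should keep the diagnostic labels, review blanks and neighboring wells as usual, and proceed with the diversity comparison.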